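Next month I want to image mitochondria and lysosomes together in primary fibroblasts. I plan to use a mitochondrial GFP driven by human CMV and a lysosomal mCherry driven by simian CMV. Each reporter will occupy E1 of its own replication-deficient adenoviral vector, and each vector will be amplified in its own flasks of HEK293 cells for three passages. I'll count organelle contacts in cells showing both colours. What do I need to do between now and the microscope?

Human and simian CMV in an adenovirus project make me stop and look at the maps. When those promoters lie in tandem in one genome, the gene between them can be almost entirely lost within three passages, as happens with ChAd63 in HEK293 cells.

My genomes each carry just one cassette, however. Neither reporter lies between two related promoters, and the stocks will first meet in fibroblasts, where I am not propagating them. I have no reason to replace either promoter, so the ordinary workflow applies.

1. I'll confirm both plasmids by the usual digest and insert sequencing, paying attention to the joins between the targeting signals and the fluorescent proteins.

2. I'll amplify the two vectors separately as planned, with labelled flasks and separate medium bottles to keep them from mixing.

3. I'll purify each stock, run our routine identity and quality checks, and measure its infectious titre. Small frozen aliquots will spare me repeated thawing.

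4. I'll try each vector alone on fibroblasts over a range of doses. The volume to add is the cell number multiplied by the desired infectious units per cell, divided by the titre. I want the lowest dose that labels the right organelle clearly without distorting it.

5. I'll mix the vectors at a few ratios around those doses, since equal doses need not give equal brightness. Some cells will show only one colour, which is fine because I can see which have both.

6. I'll include single-colour wells to measure bleed-through and an untreated well for background, then fix the exposure settings and my definition of a contact before counting.

Both constructs stay as designed. I'll start the two preparations and book the microscope.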